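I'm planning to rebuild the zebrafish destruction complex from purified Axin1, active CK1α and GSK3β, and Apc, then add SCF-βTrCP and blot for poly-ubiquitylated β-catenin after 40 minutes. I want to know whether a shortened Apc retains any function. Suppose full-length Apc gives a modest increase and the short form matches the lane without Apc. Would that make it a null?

Not by itself. With purified human proteins, partly active APC truncations can match the no-APC lane, probably because fully active kinases leave little room for stimulation. Partial GSK3 inhibition reveals their activity and widens the wild-type effect to about sixfold.

For zebrafish, treat this as a risk to check. Titrate CHIR-99021, including vehicle, with and without full-length Apc. Bracket the human setting of 5 µM for 30 minutes at 5 mM ATP and 150 nM AXIN1-kinase complex. If the gap in poly-ubiquitylated fraction widens, put the best dose in every tube and retest your short form.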